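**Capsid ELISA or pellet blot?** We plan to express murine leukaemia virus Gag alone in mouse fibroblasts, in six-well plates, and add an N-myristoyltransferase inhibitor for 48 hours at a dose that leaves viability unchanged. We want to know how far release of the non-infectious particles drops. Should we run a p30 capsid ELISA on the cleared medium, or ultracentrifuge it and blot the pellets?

**Best answer.** Most people would ask about dying cells spilling Gag, but your dose spares them.

I would ask instead whether your assay responds to more than the thing you intend to report. Whenever several sources feed one total, naming it after one of them overstates that source, especially as it dwindles. Exercise physiologists meet this when they score rehydration as drink minus urine. Water lost in stool counts as retained, which flatters a rich milk drink that is poorly absorbed.

Your ELISA would likewise credit any free capsid antigen to particles, making the drug look weaker than it is. With HIV-1 Gag in a macrophage-like line, inhibiting myristoylation can roughly triple supernatant p24 while pelleted Gag becomes undetectable, probably because unassembled protein escapes in soluble form. For your Gag and cells that is only a suspicion, but an ELISA alone couldn't settle it.

So choose the pellets. Clear the medium at 3,000 g for 10 minutes, save an aliquot, and spin the rest through 20% sucrose at about 120,000 g for an hour at 4°C. Blot equal proportions of each pellet, with cell lysates alongside, and divide treated by vehicle. If the saved aliquot's p30 holds up while the pellet band fades, report the pellet as particle release.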